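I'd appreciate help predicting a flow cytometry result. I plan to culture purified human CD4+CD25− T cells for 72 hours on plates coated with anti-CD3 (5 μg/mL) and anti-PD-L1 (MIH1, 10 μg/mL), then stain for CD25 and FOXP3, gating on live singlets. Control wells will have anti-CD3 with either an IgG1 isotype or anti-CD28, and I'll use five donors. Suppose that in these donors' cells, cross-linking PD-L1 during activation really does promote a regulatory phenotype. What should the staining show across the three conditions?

Plate-bound anti-CD3 triggers the T-cell receptor and raises PD-L1 expression, allowing the immobilised MIH1 to cross-link PD-L1 on the same cells. Removing CD25+ cells beforehand means that few start out positive for FOXP3. Activation alone induces CD25 and some transient FOXP3 in human T cells, so neither control will be blank at 72 hours.

With the isotype, expect modest CD25 expression and the smallest CD25+FOXP3+ population. With anti-CD28, expect strong activation, many CD25+ cells and probably an intermediate double-positive fraction, much of it with low to moderate FOXP3. With anti-PD-L1, expect a clear increase in CD25+FOXP3+ cells over isotype, and most likely the highest fraction of the three, possibly with brighter FOXP3.

Activation-induced FOXP3 could narrow the gap between anti-CD28 and anti-PD-L1, but it does not undermine the comparison with isotype, which shares the same CD3 stimulus. Absolute percentages will vary among donors, so compare conditions within each donor. The likely order is anti-PD-L1 highest, then anti-CD28, then isotype.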